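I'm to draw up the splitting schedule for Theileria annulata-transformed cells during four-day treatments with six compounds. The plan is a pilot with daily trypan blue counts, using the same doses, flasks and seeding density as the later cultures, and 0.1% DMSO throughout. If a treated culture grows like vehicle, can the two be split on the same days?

Unequal solvent could distort the comparison, but DMSO is matched. I do notice that I'd be acting on an absent response, which misleads when the response needs more than the activity being studied. A DNA-unwinding enzyme can seem unable to pass an obstacle, probably just because it loads poorly. Likewise, these cells can grow normally for days while losing about as much parasite as under buparvaquone.

That could happen in my flasks, but it would deceive me only if I inferred something about the parasite. Splitting depends on host density, which is exactly what I'm counting. I'll run the pilot as written, and put cultures with matching curves on the same schedule.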